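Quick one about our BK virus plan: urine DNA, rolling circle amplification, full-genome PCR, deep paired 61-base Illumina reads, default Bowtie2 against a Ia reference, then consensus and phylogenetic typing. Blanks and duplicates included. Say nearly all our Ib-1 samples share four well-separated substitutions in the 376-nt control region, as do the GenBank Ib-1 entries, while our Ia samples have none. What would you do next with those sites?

Mapping everything to Ia could in principle cost you divergent reads, but four well-separated substitutions in 376 nt means usually one or none per 61-base read. Default Bowtie2 tolerates roughly six high-quality mismatches at that length, so those reads will map comfortably. Any bias would also pull the consensus towards Ia, hiding differences, whereas you are seeing non-reference bases that the GenBank entries independently share. I'd accept them as real Ib-1 polymorphisms.

Next I'd place the four sites on the archetype O, P, Q, R and S blocks and check whether they alter the origin, large T antigen binding sites or motifs for factors such as Sp1, NF1 and Ets. Compare Ib-2, Ic and the other subtypes to see which are specific to Ib-1 and useful for typing. For function, put the Ia and Ib-1 control regions into a bidirectional reporter in renal tubular epithelial cells and measure early and late expression. If they differ, swap the sites individually to find which is responsible, since some may simply be neutral lineage markers.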